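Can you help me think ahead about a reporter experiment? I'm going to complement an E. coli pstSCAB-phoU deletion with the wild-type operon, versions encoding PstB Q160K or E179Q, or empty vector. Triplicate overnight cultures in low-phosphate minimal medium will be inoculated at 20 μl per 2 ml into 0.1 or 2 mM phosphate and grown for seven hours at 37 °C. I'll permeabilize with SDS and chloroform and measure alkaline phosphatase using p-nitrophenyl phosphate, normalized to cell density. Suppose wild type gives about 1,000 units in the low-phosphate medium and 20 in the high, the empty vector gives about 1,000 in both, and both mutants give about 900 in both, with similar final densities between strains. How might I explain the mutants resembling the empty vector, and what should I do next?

Let's follow a cell out of the overnight culture. It is phosphate-starved and full of alkaline phosphatase, a stable enzyme that mostly disappears by dilution during growth. Could a mutant switch off in 2 mM phosphate yet still read 900 from inherited enzyme? It would have to barely divide. We diluted about a hundredfold and reached similar final densities, so every strain has probably doubled five or six times. That leaves roughly 15 to 30 units from an initial 1,000, which fits the wild type's 20. The mutants must be making new enzyme.

Our cell also consumes phosphate, so might we be harvesting just after it runs out? At 0.1 mM, depletion is expected and helps induce the wild type. At 2 mM, ordinary minimal-medium growth should leave plenty, and the wild type remains repressed at the same density. The mutants would have to consume far more phosphate for the same biomass, which is implausible. Another harvest time is unlikely to remove this roughly 45-fold difference.

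So our cell has phosphate available but fails to register it. The Pho regulon is on unless Pst and PhoU restrain PhoR, which makes the remaining ambiguity important. A stalled transporter that cannot signal and one that never assembled would both give these numbers, and either is credible for an altered ATPase subunit.

We should read both mutants as having lost phosphate-dependent repression, with 900 versus 1,000 providing little evidence of residual function. Next, we should confirm the complete plasmid sequences and blot for PstB and PhoU alongside wild type, checking that PstB reaches the membrane and ideally co-purifies with PstC and PstA. If protein or assembly is lost, the result says little about conformation. If the complexes are intact, it suggests that repression needs a normal ATPase cycle and that ATP binding alone is insufficient. Phosphate uptake measurements, allowing for Pit background, would then confirm the transport defect.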